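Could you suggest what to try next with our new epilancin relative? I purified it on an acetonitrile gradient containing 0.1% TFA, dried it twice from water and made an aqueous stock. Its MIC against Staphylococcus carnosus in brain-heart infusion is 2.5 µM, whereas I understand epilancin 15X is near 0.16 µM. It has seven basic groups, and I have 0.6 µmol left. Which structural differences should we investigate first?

MICs like yours can arise when a cationic peptide leaves the column as its trifluoroacetate salt. Drying from water removes free acid but leaves the counterions, which can depress an epilancin's apparent potency at levels that do not themselves affect growth. The benchmark you quote is for exchanged material, so convert yours to the chloride before interpreting its structure.

Keep 0.1 µmol aside and dry the rest. Take it up in 3.5 mL of 2 mM HCl, which supplies two equivalents per basic group. Snap-freeze it and lyophilize overnight. Do this at least three times with fresh acid, and only afterward make a stock in sterile water. Quantify that stock, since handling loses peptide, and verify the intact mass. Demonstrating counterion removal takes fluorine NMR or ion chromatography.

The evidence comes from 15X and does not predict how far your MIC will move. Run the treated and reserved portions together in replicate at matching molar concentrations, disregarding a lone twofold shift. If fully exchanged peptide remains weak, structural work is justified.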